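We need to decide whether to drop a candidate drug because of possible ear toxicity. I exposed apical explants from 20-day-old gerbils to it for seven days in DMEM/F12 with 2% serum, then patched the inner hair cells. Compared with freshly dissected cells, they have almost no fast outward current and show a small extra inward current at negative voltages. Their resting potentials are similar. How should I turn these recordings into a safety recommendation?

Hold the recommendation, because untreated cells would probably look the same. Gerbil inner hair cells stay recordable for at least eight days, but ordinary medium makes them regress. Its millimolar calcium suppresses the resting transducer current that maintains maturity. Fast BK current disappears around day 5, and the immature inward rectifier I_K1 returns, reaching roughly 100 pA by day 8. Resting potential can barely change meanwhile.

Repeat the exposure where there is still BK current to lose. Buffer free calcium to an endolymph-like 40 µM with about 2.2 mM HEDTA, and verify the level. Culture drug and vehicle groups equally long, keeping fresh tissue as a reference. Preservation may be partial and the evidence is limited, so confirm that vehicle cells retain BK.

Measure it near −25 mV, 0.7–1 ms after stepping from −84 mV, and probe I_K1 by hyperpolarising from −64 mV. Attribute only the difference from vehicle to your drug. Before calling any loss direct toxicity, check whether the drug blocks transduction, which would also cause regression.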